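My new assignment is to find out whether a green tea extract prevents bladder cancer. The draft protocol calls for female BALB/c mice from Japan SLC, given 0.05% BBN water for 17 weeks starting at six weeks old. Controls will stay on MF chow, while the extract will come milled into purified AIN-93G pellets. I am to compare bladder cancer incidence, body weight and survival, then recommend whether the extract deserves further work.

A quick analysis could credit the extract with preserving weight and blame it for extra bladder cancer, when the base diets alone can produce both differences. On MF, these females mostly get invasive renal pelvis or ureter cancer, which probably drives their wasting and early deaths. Under a fifth get bladder cancer. AIN-93G with no added alanine, begun a week before BBN, prevents the wasting and virtually all upper tract cancer through week 17, yet nearly half get bladder cancer. The responsible ingredient is unknown.

So I need one recorded base diet in both arms. Putting everyone on MF would still leave me few bladder cancers to prevent, and bladder slides would overlook most of the disease.

If we kept these females, I would pilot them first, following weight and water intake. I would section both pelves, both complete ureters and the bladder, early deaths included, and bracket incidence by treating lost specimens as all negative and then all positive.

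Our question is about the bladder, though. I will request C57BL/6J males and matched pellets with and without extract.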